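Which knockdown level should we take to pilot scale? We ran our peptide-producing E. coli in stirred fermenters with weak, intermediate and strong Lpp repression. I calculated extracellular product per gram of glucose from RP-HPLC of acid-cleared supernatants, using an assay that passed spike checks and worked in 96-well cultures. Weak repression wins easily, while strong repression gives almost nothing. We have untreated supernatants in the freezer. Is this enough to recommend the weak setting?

Not yet, because your ranking could reverse. After strong repression in fermenters, acid preparation can hide nearly all the peptide, probably inside outer membrane vesicles. Spikes and plate cultures do not test that loss. Boil the retained supernatants in SDS buffer, then quantify the intact band against purified standards by Tricine SDS-PAGE. Divide band micrograms by microliters of original supernatant for g/L, and recalculate your yields. Keep HPLC values only where they match the gel throughout the run. Evidence for this effect is narrow, and gel titer may exceed recoverable product, so check purification before committing.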